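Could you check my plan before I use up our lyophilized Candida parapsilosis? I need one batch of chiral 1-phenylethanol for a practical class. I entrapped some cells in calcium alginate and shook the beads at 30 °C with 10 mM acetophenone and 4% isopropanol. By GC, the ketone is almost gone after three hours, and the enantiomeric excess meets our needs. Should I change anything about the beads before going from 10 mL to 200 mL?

Keep your calcium beads. The gelling ion deserves attention when this yeast reduces a ketone sluggishly, because fresh beads set in zinc chloride can then take the reaction substantially further. Your acetophenone is nearly consumed in three hours, and on such easy substrates the two gels finish at about the same conversion. Make the beads as before, and scale their mass with the volume, holding the ketone and isopropanol concentrations constant. Keep the flask well mixed, follow the reaction by GC, and confirm the enantiomeric excess of the isolated alcohol.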